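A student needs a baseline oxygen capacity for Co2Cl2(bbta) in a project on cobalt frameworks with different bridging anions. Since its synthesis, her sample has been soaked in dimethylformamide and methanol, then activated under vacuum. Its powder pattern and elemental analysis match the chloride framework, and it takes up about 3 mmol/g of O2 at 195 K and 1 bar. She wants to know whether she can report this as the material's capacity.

**1. How does such an uptake value arise?**

The analyzer doses gas onto the activated solid, calculates the amount adsorbed from pressure changes, and divides by sample mass. Any nonporous material lowers the answer roughly in proportion to its share of that mass.

**2. When might a sample from this family carry such extra mass?**

It can happen when KOH is used to replace bridging chloride with hydroxide. Strong base probably detaches some cobalt, leaving Co(OH)2 among the surviving crystals. That conversion is better done with three day-long, room-temperature treatments in fresh 1 M aqueous ammonia, each at 1 mL per mg. Findings are not uniform across laboratories, so check any exchanged batch by diffraction and combustion analysis.

**3. Does that concern affect her result?**

It does not, because her soaks involved only solvents and never exposed the framework to strong base. The composition matches, and about 3 mmol/g is normal for the chloride. She should report the value as measured, together with the temperature, pressure and activation conditions.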